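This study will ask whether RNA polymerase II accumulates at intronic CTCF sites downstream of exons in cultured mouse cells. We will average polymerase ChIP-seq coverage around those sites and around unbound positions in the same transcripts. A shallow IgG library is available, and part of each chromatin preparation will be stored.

Over-representation in input chromatin raises averaged polymerase reads two- to threefold at these sites. Unbound controls, mappability correction and shallow IgG can all leave this undetected. We will therefore sequence matched input to comparable depth, plot it at test and control positions, and compare ChIP reads per input read after deduplicating both.

Equal rises will be reported as no detectable enrichment beyond input. Any excess will prompt a check for dipping input. Because immunoprecipitation can add its own bias, we will claim occupancy only with independent confirmation, such as a coincident sense-strand GRO-seq peak.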